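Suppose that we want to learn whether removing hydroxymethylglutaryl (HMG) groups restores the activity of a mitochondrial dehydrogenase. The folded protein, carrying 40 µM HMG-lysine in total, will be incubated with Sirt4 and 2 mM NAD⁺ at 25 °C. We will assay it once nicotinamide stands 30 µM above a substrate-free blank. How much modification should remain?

Subtraction gives 10 µM, but it assigns an entire signal to one process. Where unproductive contributions register equally, the productive share is overstated. Thus a total iron assay exaggerates the mass of magnetic nanoparticles after citric acid etching, because dissolved iron counts too.

Here, nicotinamide from NAD⁺ hydrolysis would be counted alongside that from deacylation. We might believe the protein mostly stripped, and wrongly conclude that stripping does little for its activity.

With HMG peptide, Sirt4 behaves in just this way. The substrate triggers hydrolysis that the blank misses, and only about 40% of the nicotinamide represents deacylation, against nearly all for acetyl peptide. For a whole protein this is only a suspicion, and the percentage cannot be borrowed.

Expect at least 10 µM to remain, and possibly much more. To settle it, digest samples taken before and after treatment, quantify the modified and unmodified sites by LC-MS against standards, and relate dehydrogenase activity to that measured removal.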